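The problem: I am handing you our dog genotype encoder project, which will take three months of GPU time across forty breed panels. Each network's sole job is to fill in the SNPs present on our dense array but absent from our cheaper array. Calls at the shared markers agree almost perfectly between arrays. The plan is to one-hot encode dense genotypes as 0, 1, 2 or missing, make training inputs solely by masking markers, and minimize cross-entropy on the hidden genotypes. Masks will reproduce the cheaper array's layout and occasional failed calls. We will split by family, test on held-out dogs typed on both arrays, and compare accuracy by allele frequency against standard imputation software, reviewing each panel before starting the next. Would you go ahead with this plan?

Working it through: Let me start from the accuracy we will eventually report. It compares a predicted genotype with the dense array's call, in a dog the network has never seen, using that dog's real cheap-array data as input. Could that score look good while the network fails at its job, or could training teach it the wrong job?

My first suspicion would be that masked dense data do not resemble cheap-array data. Random masking would leave close neighbors visible that are never available in use, but your masks copy the actual layout and include failed calls. The platforms could also disagree through allele coding or calling errors, except that the shared markers agree almost perfectly. So a masked dense genotype is very nearly what the network will really receive, and any remaining mismatch would show up in the dogs typed on both arrays.

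Next I wonder about the loss, which scores only hidden genotypes. Nothing teaches the network to doubt a visible call, and that would matter if we wanted it to correct errors or supply a general representation of the genome. Its sole job is to fill in absent markers, however, and that is exactly what the loss rewards.

Could it score well by memorizing relatives? Splitting by family removes the closest ones. Dogs within a breed are known to share long haplotypes anyway, but that sharing is the legitimate basis of imputation and will be there in use. Could it just guess the common genotype? That would flatter an overall average, but comparing it with standard software by allele frequency should reveal whether it adds anything at the rarer variants.

Then there is the cost. Conventional imputation may prove hard to beat, and I would not promise that the networks will win. Because each panel is reviewed before the next starts, though, we would find that out long before spending three months.

I am quite confident that the training matches the task and that the test measures it fairly. Yes, I would go ahead as written.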